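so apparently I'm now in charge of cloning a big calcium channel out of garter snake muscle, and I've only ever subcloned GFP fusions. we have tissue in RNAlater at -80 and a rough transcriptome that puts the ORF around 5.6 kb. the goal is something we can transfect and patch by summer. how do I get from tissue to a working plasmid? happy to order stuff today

I'd confirm the sequence from your tissue, then have it synthesized straight into a CMV vector such as pcDNA3.1. That typically costs a few thousand dollars and takes four to eight weeks. BLAST the ORF first to check its identity and both ends. From skeletal muscle, it's probably CaV1.1 (CACNA1S), which barely gives current in HEK cells without beta1a, alpha2delta-1 and STAC3.

Today, order TRIzol, SuperScript IV, Q5, primers, NEB Stable cells and those three helper plasmids. Mammalian versions are a reasonable start, so try Addgene. Get rabbit CaV1.1 too, as a positive control.

Blot the RNAlater off 30 to 50 mg of muscle, homogenize thoroughly in 1 mL of TRIzol, and check that the RNA is intact. Reverse transcribe 1 µg with oligo(dT), plus a separate random hexamer reaction to cover the 5' end. Amplify three or four overlapping pieces of about 2 kb, with the outer primers in the UTRs, and sequence the products directly to catch assembly errors. If an end is missing, design primers from a published Thamnophis genome. Check which splice form dominates, since skipping exon 29 greatly changes mammalian CaV1.1 gating.

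Order the confirmed ORF codon-optimized, untagged and with a Kozak sequence. If that's too expensive, reamplify your pieces with 25 to 30 bp overlaps and join them into the vector by HiFi assembly. Either way, grow at 30°C, favor small colonies and sequence the whole plasmid after every prep, because channel clones often rearrange, and routine optimization doesn't always prevent it. If independent clones keep rearranging, consider resynthesis with synonymous codons as different from the native ones as practical, with the supplier's optimizer off. That can stabilize sodium channel genes but is uncertain for calcium channels, so check that the new plasmid survives regrowth intact.

Transfect HEK293T cells with about 0.5 to 1 µg of each plasmid per 35 mm dish, plus a little GFP. Patch at 48 to 72 hours with 10 mM external calcium or barium and a cesium internal, using steps of at least 200 ms because activation is slow. Get the rabbit channel working while you wait. If only the snake one stays silent, try a day or two at 30°C, then snake versions of the helpers.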